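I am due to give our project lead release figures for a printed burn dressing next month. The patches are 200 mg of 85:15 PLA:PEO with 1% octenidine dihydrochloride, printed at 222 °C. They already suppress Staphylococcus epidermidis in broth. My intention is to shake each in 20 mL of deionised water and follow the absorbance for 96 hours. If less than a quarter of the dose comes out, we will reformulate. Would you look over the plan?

A quick run in water could make you reject a good dressing by blaming the polymer for a solubility limit. Octenidine heated to around 220 °C can still kill bacteria while hardly dissolving in water. You might see a percent or less from patches able to release most of their dose.

Use 20 g Tween 20 in 980 g water as your main medium. Before committing patches, expose some drug to your extrusion conditions and then to 222 °C for five minutes. Measure its solubility at 37 °C in both liquids, alongside unheated drug, because the supporting evidence is sparse. You need volume ≥ 3 × load / heated-drug solubility, so 2 mg in 20 mL requires at least 0.3 mg/mL.

Shake at 37 °C, replenish each sample and correct for the drug removed. Use drug-free patches and standards in each medium for the 280 nm readings. Keep water as a comparison and add simulated wound fluid, since Tween probably overstates what reaches a burn. Blame the polymer if release stays low in Tween too and extraction finds the drug still inside.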